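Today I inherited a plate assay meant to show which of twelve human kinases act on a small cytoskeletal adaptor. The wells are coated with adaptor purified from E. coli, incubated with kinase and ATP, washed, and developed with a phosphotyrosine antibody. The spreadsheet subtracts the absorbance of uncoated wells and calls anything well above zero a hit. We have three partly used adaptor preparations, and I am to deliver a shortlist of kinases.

Coat every well from one preparation, and use adaptor without kinase as the baseline. That is my first change, because E. coli can phosphorylate tyrosine, serine and threonine even on a protein with no kinase domain. Uncoated wells miss that phosphate, so all twelve kinases could look like hits without doing anything.

I don't know how common this background is, so I will blot the untreated batch and have it examined by mass spectrometry. Phosphopeptides, or a signal that falls after phosphatase treatment, would indicate real phosphate. A signal that survives would not prove the antibody is sticky, since removal can fail. If I pretreat the adaptor, I must measure what remains and remove or inhibit the phosphatase before adding kinase.

For scoring, I will keep absorbances in the linear range, divide each blank-corrected reading by total adaptor measured in parallel wells, and subtract the no-kinase ratio. A hit must rise reproducibly and lose that rise without ATP or with inactive kinase. If the baseline swamps small increases, gamma-labelled radioactive ATP will show only new phosphate.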